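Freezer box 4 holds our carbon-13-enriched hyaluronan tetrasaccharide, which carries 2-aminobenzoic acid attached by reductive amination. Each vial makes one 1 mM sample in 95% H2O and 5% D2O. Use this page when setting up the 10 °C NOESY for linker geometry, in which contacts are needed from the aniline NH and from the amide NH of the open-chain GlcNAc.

Plan on about pH 9.4, and confirm it on your sample, since the evidence covers only one compound and conditions matter.

1. Take 1D spectra at 10 °C from pH 6 to 10, stepping finely above 8.5. Generic rates point to 7.5 or 8, but the aniline probably still exchanges rapidly there, and the amide withstands more base than they predict.
2. Acquire the NOESY where the weaker linker NH is best, because both must supply restraints.
3. Check proton and carbon shifts against pH 6. Matching values support the same conformation, whereas substantial changes may confine your model to alkaline solution.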